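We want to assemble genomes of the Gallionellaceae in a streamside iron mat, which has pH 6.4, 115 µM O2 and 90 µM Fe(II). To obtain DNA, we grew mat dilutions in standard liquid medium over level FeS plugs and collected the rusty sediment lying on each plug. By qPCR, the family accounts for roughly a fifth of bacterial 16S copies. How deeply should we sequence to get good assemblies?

Your sediment was lying directly on FeS, where oxygen is close to zero. Iron oxidizers sink there with their rust and enrich poorly, so improve the cultures before budgeting reads. Pour a plain agarose base and set FeS at a slant on one side, leaving an exposed shelf. Overlay liquid medium that reproduces the site's major ions, with air in the headspace. Check uninoculated shelves against your 115 µM O2 and 90 µM Fe(II), altering plug size or liquid depth as needed. Regrow, collect the shelf deposits and repeat the qPCR before choosing sequencing depth.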